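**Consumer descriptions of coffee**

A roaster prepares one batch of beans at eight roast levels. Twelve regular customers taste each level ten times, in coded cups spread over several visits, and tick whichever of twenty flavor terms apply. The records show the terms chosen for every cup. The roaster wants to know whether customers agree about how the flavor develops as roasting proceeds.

Compare the spacing of the coffees within each customer's answers. One customer may move from "citrus" to "smoky" at the very roast where another moves from "sour" to "burnt." Correlating their answers term by term misses this agreement. Subtracting each term's average does not recover it, because the changes remain in different columns.

For each customer, tabulate the proportion of cups at each roast that received each term. For every pair of roasts, subtract the two rows, square the differences, add them and take the square root. Eight roasts give 28 such distances. Leave out each roast's zero distance from itself, which would inflate agreement. Calculate Pearson's r between the distance lists of every two customers and report the mean. Give the term-by-term correlation beside it as a measure of shared vocabulary.

A sharp divide between light and dark roasts can produce a high value by itself, so plot the distances and repeat the calculation within any clusters. Agreement means that customers find the same coffees relatively alike, although their taste experiences may still differ.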